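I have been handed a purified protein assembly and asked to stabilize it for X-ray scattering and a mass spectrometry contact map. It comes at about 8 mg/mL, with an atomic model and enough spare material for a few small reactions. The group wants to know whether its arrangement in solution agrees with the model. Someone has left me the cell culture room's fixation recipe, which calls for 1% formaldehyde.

My biggest decision is the reagent, and that recipe is wrong for this sample. Cells probably withstand it because their proteins are crowded together. Free in buffer, mine could aggregate or lose their order inside ten minutes, and I would overestimate both size and mass. The contact map would not warn me, since most links can fit a model even after damage.

I will use the NHS ester BS³, which at 1-10 mM should barely alter scattering for up to an hour. I will dissolve it at the last moment in amine-free buffer near pH 7.4. Molar excess is reagent concentration in mM times protein mass in kDa, divided by protein concentration in mg/mL, and roughly 10- to 110-fold is my guide. I will begin around 1 mM for 30 minutes, lowering the dose if I dilute the protein, and quench with 20-50 mM Tris, pH 8.

If I am forced to use formaldehyde, I will allow 0.1% for 10-20 minutes and stop it with 500 mM Tris, pH 8. I must accept severalfold fewer identified links, because waiting longer changes the structure too.

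Next I need a pilot time course alongside untreated protein. A denaturing gel will show the gentlest condition that joins enough subunits, provided I leave any formaldehyde samples unheated. Poor linkage means switching reagent before raising formaldehyde.

Then I will subtract matched backgrounds and overlay the curves. Extra intensity below a scattering vector of about 0.5 nm⁻¹, or blurred oscillations, disqualifies a condition. The untreated curve matters because oligomers may already be present.

If the assembly pellets, I will spin an untreated portion, treat its supernatant identically and subtract that signal at matching times. I will also set aside links found there before applying a Cα limit of about 30 Å.

These doses rest on only a few proteins, so my own overlay decides. Even a perfect match vouches only for overall shape.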